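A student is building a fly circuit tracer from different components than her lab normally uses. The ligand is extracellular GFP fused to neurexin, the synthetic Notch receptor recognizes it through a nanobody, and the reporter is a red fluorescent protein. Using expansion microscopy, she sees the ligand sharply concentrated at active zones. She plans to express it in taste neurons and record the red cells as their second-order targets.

**Question 1. Do her high-resolution images establish that red cells will be synaptic partners?**

No. They show where most ligand sits, while the receptor may respond to the remainder wherever membranes meet. Neurexin-targeted ligands can label non-partners despite clear presynaptic enrichment, probably through contacts on axon shafts. Neither a different binding pair nor a better microscope removes that possibility. Visible axonal ligand does not prove failure either, because syndecan fusions can show it and remain selective.

**Question 2. How should she decide which construct to use?**

She should ask whether each one labels cells known to be unconnected. Alongside neurexin, she should build the two more promising designs, placing GFP after the transmembrane segment of neuronal synaptobrevin or at syndecan's amino terminus. The receptor should carry neuroligin's intracellular domain.

She then expresses each ligand in a single olfactory receptor neuron class, with receptor in projection neurons covering many glomeruli. The red reporter should be membrane-bound, and local interneurons should lack receptor so that they do not hide dendrites. The decisive number is the count of red uniglomerular neurons whose dendrites occupy a glomerulus other than the donor's. If it exceeds the count in driverless flies, she rejects that ligand. Multiglomerular neurons are recorded separately because they may receive real input.

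**Question 3. What remains once a ligand passes?**

She checks sensitivity against known projection neuron numbers and stains for tagged receptor wherever cells are missing. She varies ligand copy number, repeating the mismatch count at each dose. In the taste circuit, she compares the passing ligands and reports the fraction of hemispheres in which each target appears.

Evidence for these anchors is narrow, and laboratories have had mixed outcomes, so she should also test known non-partners of her taste neurons. Electron microscopy or paired recordings must confirm any new connection.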